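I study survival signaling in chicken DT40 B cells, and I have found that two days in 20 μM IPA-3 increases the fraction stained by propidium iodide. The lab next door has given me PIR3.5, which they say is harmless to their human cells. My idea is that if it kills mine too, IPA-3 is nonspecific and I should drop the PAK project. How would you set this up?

Run vehicle, IPA-3 and PIR3.5 side by side, using 5, 10 and 20 μM for two days at your usual density, but change your decision rule. PIR3.5 can be mild in one line and much more toxic than IPA-3 in another, so your neighbors' experience cannot predict DT40. Death near vehicle levels would argue against shared redox toxicity. Substantial death would only disqualify the control, so report it without subtracting it or dismissing IPA-3. Decide the project by whether an unrelated inhibitor or depletion, suppressing PAK activity comparably, reproduces the killing.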